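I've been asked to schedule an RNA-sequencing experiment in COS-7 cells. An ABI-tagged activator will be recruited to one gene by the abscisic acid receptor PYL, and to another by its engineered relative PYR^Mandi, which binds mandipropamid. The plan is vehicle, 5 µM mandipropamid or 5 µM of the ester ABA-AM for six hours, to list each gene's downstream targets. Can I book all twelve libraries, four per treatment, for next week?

Before counting replicates, I notice that the comparison treats an engineered loss of response as complete. Modified components often keep a fraction of their function, and a big input or sensitive output can make that fraction count. I remember that bacteria lacking a supply enzyme for the sugar that colicin N binds still leak potassium almost normally when given this antibacterial protein, possibly because enough sugar survives.

Here the survivor would be PYR^Mandi's response to abscisic acid, with six hours of transcription to amplify it. The second gene's targets could land on the first gene's list, and replication would only make them more convincing.

The binding is known: 5 µM ABA-AM weakly joins PYR^Mandi to ABI even with PYL competing, probably through leftover affinity, while mandipropamid doesn't detectably engage PYL. Whether that drives transcription needs checking. So next week goes to a qPCR pilot of both genes, with each drug at 5 µM and ABA-AM stepped down through 200 nM, where stray binding is below 10%. I'll book libraries once a dose induces the first gene and leaves the second near baseline.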